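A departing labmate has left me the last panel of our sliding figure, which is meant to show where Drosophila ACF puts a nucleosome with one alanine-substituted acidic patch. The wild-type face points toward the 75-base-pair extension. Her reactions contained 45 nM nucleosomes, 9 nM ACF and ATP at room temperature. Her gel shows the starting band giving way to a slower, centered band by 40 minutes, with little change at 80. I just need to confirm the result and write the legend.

My first instinct is to add a two-hour lane, but another matching lane would prove little. With ACF outnumbered five to one, an octamer heading for the far end can look centered for hours and move on only overnight or over days. I'll extend her series to 4, 17, 48 and 90 hours, and run 110 nM ACF beside it from 15 seconds, watching for a rise and fall. The timing is only loosely known, so the legend gets a final position only if widely separated late lanes agree with each other and with the high-enzyme tube.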